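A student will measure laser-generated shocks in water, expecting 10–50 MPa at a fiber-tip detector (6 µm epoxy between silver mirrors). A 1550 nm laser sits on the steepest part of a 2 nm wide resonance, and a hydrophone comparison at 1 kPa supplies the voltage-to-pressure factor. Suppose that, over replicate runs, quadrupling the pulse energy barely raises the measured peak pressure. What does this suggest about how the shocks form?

A plateau in peak pressure could suggest that extra pulse energy is being lost to plasma shielding, a longer breakdown region or stronger shock dissipation. Any of those readings requires the detector to remain linear, and it was calibrated at a pressure 10,000 to 50,000 times below the expected shocks.

The detector works because pressure changes the cavity's optical thickness and slides the resonance past a fixed laser wavelength. Voltage follows pressure only while the laser stays on the nearly straight part of the slope, which for a 2 nm resonance allows a shift of roughly half a nanometre.

Taking the epoxy's effective modulus as roughly 5 GPa, 1 MPa produces a strain of about 0.0002 and a shift of about 0.3 nm. The accompanying rise in refractive index offsets some of this, so a rough working range is 0.1–0.3 nm/MPa. The 1 kPa calibration is then comfortably linear, but linearity ends at a few MPa. Shocks of 10–50 MPa would move the resonance by roughly 1–15 nm, taking the laser off the slope or right through the dip. The voltage excursion is then capped by the depth of the resonance, however much higher the pressure goes. Replicates will agree because they all reach the same ceiling.

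The student can check by comparing the peak voltage with the limits of a slow wavelength scan and looking for flattened or folded waveforms. Moving the detector far enough away to bring the pressure below about 1 MPa, or using a bare-fiber reflectance hydrophone suited to tens of MPa, would allow the energy series to be repeated properly.

The plateau therefore says nothing reliable about how the shocks form. It is most likely detector saturation, and the true peaks may be much higher and still rising with pulse energy.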